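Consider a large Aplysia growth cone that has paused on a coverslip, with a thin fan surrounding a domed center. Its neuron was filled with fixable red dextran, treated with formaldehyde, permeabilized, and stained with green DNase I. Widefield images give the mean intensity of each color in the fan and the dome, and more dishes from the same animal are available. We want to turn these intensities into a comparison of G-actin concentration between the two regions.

Let a region have accessible thickness h and monomer concentration c. Its red signal is Lh, where L reflects loading. Its green signal is kch + b, where k is a staining constant and b is probe bound to pointed ends and mitochondria. Their ratio is

R = kc/L + b/(Lh).

Taking E = R(fan)/R(dome) cancels L but keeps b. Mitochondria do double damage, since they raise b and, by excluding dextran, reduce h.

Define f = b/(kch + b). Then R(1 − f) = kc/L, which gives

c(fan)/c(dome) = E × [1 − f(fan)]/[1 − f(dome)].

Finding f requires cones in which c is zero and b is intact. Fixation traps monomer, so detergent must come first. Expose living sister cones for 3–5 minutes to 1% Triton X-100 in 100 mM PIPES (pH 6.9) containing 5 mM each of EGTA and MgCl2, 4% PEG 35,000, and 10 µM each of taxol and phalloidin, with salts and sucrose to about 1000 mOsm. After one wash, fix them.

Use roughly twelve cones per preparation and replicate across cultures. Label both preparations with 5 µg/mL DNase I, acquire matching exposures, and remove background. Each region's f is its mean green intensity after live extraction over its mean in fixed-first cones. Red is omitted because the dextran has escaped. Compute R only in fixed-first cones, discarding pixels with negligible red.

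Suppose f were 0.1 in the fan and 0.4 in the dome. Then E would need multiplying by 0.9/0.6, or 1.5. Such underestimation is the likely direction, given the dome's organelles, although the evidence is sparse. Reversed fractions would mean that E exaggerates.

The algebra assumes perfect extraction and unchanged b, which has not been validated, so present E, f, and the corrected value, bootstrapped over both groups. It also assumes uniform L, so compare a fixed cone before and after permeabilization. An even dextran loss of around a sixth cancels, whereas a regional loss does not. Lastly, a turnover-driven gradient should collapse after six minutes in 500 nM jasplakinolide.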